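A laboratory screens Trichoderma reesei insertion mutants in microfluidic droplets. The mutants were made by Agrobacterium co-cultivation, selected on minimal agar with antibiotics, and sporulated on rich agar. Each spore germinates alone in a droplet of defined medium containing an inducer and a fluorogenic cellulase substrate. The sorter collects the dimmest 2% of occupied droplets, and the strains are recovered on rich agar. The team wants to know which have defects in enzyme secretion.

Test each purified strain for nutritional requirements before calling it a secretion mutant.

**Question 1. Why is this necessary when every strain was selected on minimal agar?**

The transformants shared that agar with bacteria and untransformed hyphae, so their survival does not show that they can grow there alone. Feeding by these neighbors is a plausible but unproven way for auxotrophs, which need an added nutrient, to get through. Rich agar then preserves them. Alone in a droplet, such a mutant barely grows and gives little fluorescence, even if its secretion machinery is intact.

**Question 2. Could rare survivors make up much of the sorted pool?**

They could, because the sorter concentrates them. Their share is f × p / h, where f is their frequency in the library, p is their chance of being collected, and h is the overall fraction collected. Without the required nutrient, p approaches one. If f were 0.4%, the 2% gate would make them a fifth of the pool. The real share has to be measured.

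**Question 3. How should the team classify the strains?**

Purify each from a single spore on rich agar, confirm that it is free of bacteria, and wash its spores. Spot equal numbers, well apart and with the parent included, on rich agar, antibiotic-free selection agar and solidified droplet medium. Score diameter and density after about a week. Also test several sole carbon sources, such as glucose, glycerol and acetate.

Good growth only on rich agar suggests auxotrophy, weak growth everywhere suggests a general defect, and failure on particular carbon sources suggests a utilization defect. Confirm requirements with amino acids, vitamins and nucleobases, first pooled and then singly, since peroxisome mutants can look similar.

Finally, measure biomass under assay conditions and see whether supplementation restores both growth and fluorescence. Report the count in each class, and confirm genes by complementation or independent deletion.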